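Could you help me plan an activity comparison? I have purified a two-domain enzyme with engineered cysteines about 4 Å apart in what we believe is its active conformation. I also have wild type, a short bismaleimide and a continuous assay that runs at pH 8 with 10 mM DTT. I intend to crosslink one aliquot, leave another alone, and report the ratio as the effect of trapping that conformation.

Expect the aliquot you leave alone to act as though you had trapped it too. Its cysteines can make a disulfide that may survive your buffer, shrinking the ratio toward one.

1. Reduce the protein completely, remove the reductant and crosslink one portion straight away, since the reagent needs free thiols.
2. Most importantly, compare that portion, untreated mutant and wild type across 0, 10, 25, 50, 100 and 150 mM fresh DTT. Your crosslink will hold, so activity that disappears only from untreated mutant signals a disulfide. Losses everywhere suggest nonspecific inhibition.
3. Vary the incubation too, provisionally starting at 100 mM for 30–60 minutes at room temperature. Pick the gentlest conditions where untreated activity divided by crosslinked activity reaches a low plateau.
4. Measure both aliquots without lowering the DTT, which could let the disulfide reform. Should your assay fail there, make a single-cysteine control.
5. Acid-quench an assay sample, alkylate it while denatured, and compare it with reduced and oxidized standards on a nonreducing gel. This behavior is inferred from just one helicase, so your enzyme may need less reductant.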